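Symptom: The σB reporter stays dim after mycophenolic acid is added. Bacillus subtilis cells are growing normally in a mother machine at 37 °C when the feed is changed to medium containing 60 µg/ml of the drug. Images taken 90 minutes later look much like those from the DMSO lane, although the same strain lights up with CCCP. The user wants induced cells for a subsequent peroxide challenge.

Extend the drug-only recording to at least 10 hours, counting from arrival at the cells. Mycophenolic acid needs about 190 minutes to give half-maximal signal and then stays high, whereas 40 µM CCCP needs about 20 minutes and fades. A dim image this early is therefore expected. Image every 10 minutes and find where (mean − baseline)/(maximum − baseline) remains above about 0.9. Deliver peroxide on that plateau, provisionally at 6–8 hours until your trace confirms the timing. Score the four to six preceding frames, subtracting each lineage's baseline.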